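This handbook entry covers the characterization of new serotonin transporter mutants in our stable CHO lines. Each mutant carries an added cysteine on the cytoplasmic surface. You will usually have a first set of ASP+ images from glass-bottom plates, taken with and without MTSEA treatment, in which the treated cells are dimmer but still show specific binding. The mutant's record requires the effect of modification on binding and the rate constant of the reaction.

Such images arise when modified transporters retain some binding, when only some transporters are modified, or both. The measured loss is the modified fraction multiplied by the effect per transporter. Although MTSEA is classed as permeant, the plasma membrane can keep that fraction low at millimolar concentrations, and can do so very reproducibly.

1. Record binding at the cell perimeter with 10 μM ASP+, and subtract wells containing 10 μM fluoxetine. Leave out the cell interior. This isolates specific binding, which can survive detergent when uptake cannot.

2. Lay out a plate with digitonin increasing down the rows, from zero to more than 25 μg/mL, and MTSEA increasing across the columns, from 1 μM to 5 mM. Expose for five minutes, wash, and read. Never omit this plate, because it reveals whether permeabilization is limiting inhibition.

3. Normalize every row to its own MTSEA-free well, because digitonin itself lowers the signal.

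4. Use the first row that reaches maximal inhibition while its control retains membrane binding. Less detergent understates the effect, and more sacrifices signal. Verify that detergent alone almost abolishes APP+ accumulation and leaves ASP+ at the membrane. Guidance on dose comes from a single site in another cell line, so rely on your plate.

5. Enter an effect as partial only if it has plateaued down the rows and across the columns. Otherwise, unmodified protein could explain the remainder.

6. Assay the parent line at the chosen dose. Other sites can react, so its rate must be much lower than the mutant's.

7. Enter k = ln(2)/(t × IC50), using seconds and molar concentration. The formula applies because half the cysteines have reacted at half-maximal inhibition.

8. For conformational comparisons, restrict ligands or ion changes to the modification period, then wash into standard buffer so that they cannot alter the readout. Faster reaction suggests a more open cytoplasmic pathway.

Do not record lost binding as proof of substrate contact. Extracellular cysteines and membranes with an exposed cytoplasmic face need no detergent series.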